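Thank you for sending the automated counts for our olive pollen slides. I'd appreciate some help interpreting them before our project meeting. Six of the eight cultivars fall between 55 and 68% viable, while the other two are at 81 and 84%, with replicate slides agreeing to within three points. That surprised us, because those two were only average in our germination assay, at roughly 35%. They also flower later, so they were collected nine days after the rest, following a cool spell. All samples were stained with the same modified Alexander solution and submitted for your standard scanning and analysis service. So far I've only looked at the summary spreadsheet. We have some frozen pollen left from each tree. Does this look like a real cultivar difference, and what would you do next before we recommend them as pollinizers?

I wouldn't call it a cultivar difference yet, because cultivar is confounded with collection date. The cool spell could have improved stainability, or the later batch may have been stained or scored differently. Alexander stain also detects cytoplasm rather than ability to germinate, so 35% germination isn't contradictory.

1. Ask us for the classification overlays and hand-score about 200 grains per cultivar. Disagreement points to our analysis. Look for small magenta blobs counted as viable grains, which would inflate every replicate alike. Some grape cultivars produce these, though olive may not. If so, we should raise the minimum size for the viable count only, keeping small aborted grains in the total.
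2. Restain frozen pollen from all eight together, scored blind by hand. If the gap vanishes, it was processing. If it persists, it reflects cultivar or weather, which needs another season to separate.
3. Repeat germination side by side after rehydrating the pollen in humid air.

At the meeting, call them candidates. Recommend them only after confirming bloom overlap, compatibility and fruit set, especially as they flower later.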